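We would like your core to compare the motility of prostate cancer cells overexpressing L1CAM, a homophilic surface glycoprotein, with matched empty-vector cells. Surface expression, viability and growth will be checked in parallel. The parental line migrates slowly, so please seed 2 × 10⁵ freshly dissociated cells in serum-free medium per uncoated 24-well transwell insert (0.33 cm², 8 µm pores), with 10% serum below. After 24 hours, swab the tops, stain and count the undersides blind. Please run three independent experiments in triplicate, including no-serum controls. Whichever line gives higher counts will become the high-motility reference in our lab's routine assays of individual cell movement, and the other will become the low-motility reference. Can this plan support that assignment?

Your parallel checks cover failed expression and differences in survival or growth, while the empty vector accounts for the construct. The no-serum wells will show how much crossing depends on serum, and blind counting across three experiments should reveal a reproducible difference.

The seeding density is meant to compensate for slow migration, but it also determines how much the cells touch. Your numbers give about 6 × 10⁵ cells per cm², or 165 µm² per cell. A rounded cell 15 µm across covers roughly 175 µm², so the cells would form a packed, probably piled layer even before spreading.

That matters because L1CAM binds L1CAM on neighboring cells. Fresh dissociation separates them only at the start, leaving 24 hours for contacts to form. Overexpressing cells could hold one another above the 8 µm pores and give lower counts even if each moves faster alone. Alternatively, contact-dependent L1CAM signaling could raise their counts through an advantage that disappears in isolation. Neither effect is certain, but both would act preferentially on one line and could reverse the ranking. The no-serum wells are equally crowded, so they cannot resolve this, and swabbing removes any clusters that might have warned us.

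Seeding fewer cells would reduce contact, but a slow line might then give very low counts, and we would still be inferring individual movement from passage through pores. Your references need to differ when the cells are on their own.

The plan therefore cannot support that assignment as written. We propose replacing it with time-lapse tracking of sparsely plated cells, using the surface and medium of your routine assays and scoring only cells that remain out of contact. We would keep your three blinded experiments and parallel checks, and assign the references only if single-cell speed differs consistently.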